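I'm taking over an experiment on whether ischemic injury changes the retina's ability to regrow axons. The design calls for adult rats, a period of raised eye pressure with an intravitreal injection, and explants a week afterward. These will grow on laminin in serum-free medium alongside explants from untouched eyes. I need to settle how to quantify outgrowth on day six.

Most people would begin by thresholding βIII-tubulin and totaling the area outside the explant. Here that would include glia. The injured, injected tissue sends out more of them, with tubulin-expressing ones numbering in the dozens instead of the usual few. Axons may really increase as well, and nobody knows how large the glial share is.

My next instinct would be to subtract a GFAP image, but axons often grow along glia and would vanish with them. I need to follow single fibers. With tubulin, GFAP and nuclei stained and the groups hidden from me, I'll go around the full perimeter and tally each tubulin-positive, GFAP-negative fiber extending past 200 µm. Glia and double-labeled cells get separate tallies. The approach is in use, though I can't point to a direct comparison with area.

I'll also add shams with puncture and injection, since ischemia is only the probable trigger.

Area would be acceptable if co-staining several retinas per group showed negligible glial or unresolved signal throughout, and removing it left the group difference intact. Without that evidence, I'm counting axons.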